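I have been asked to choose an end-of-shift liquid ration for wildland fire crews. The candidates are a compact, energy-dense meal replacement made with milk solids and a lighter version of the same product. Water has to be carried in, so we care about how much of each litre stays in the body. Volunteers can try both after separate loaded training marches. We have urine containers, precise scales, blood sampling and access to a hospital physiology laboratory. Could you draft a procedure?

Base your choice on a water balance that includes stool measured for each ration. After heavy exertion, concentrated milk products can be malabsorbed even by people without known lactose intolerance. Unabsorbed carbohydrate holds water in the bowel, so intake minus urine can make the denser ration look better when it is equal or worse.

1. Provide meals low in fermentable carbohydrate the day before each march, and randomise ration order.
2. Calculate each ration's water as mass minus solids, adding water from all other food and drink. Note lactose content and carbohydrate per kilogram of body mass.
3. Collect stool and urine separately throughout recovery. This matters most. Weigh each stool and note its consistency, or weigh the volunteer before and after defecation with the bladder already emptied.
4. Record breath hydrogen and gut symptoms at baseline and half-hourly for at least four hours. A rise above 10–20 ppm suggests malabsorption, even without symptoms, but does not measure water loss. Both can peak at three to four hours, so ask about later diarrhoea.
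5. Calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Dry samples to obtain the fraction, or try 0.75 to 0.90.
6. Compare rations within each volunteer, entering zero for no bowel movement. Plot individuals, because a few large losses can drive the average.
7. Check against nude body mass change, plasma osmolality and plasma volume, remembering that body mass includes unabsorbed gut fluid.

If the preferred ration depends on the water fraction, report the choice as unresolved. Where collection was missed, ask about bowel movements, label retention an upper bound, and state what extra loss would erase the difference.

The supporting evidence is limited and does not show that dense rations hydrate worse. If water intake is matched and you find negligible stool losses and malabsorption, comparing urine is reasonable.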